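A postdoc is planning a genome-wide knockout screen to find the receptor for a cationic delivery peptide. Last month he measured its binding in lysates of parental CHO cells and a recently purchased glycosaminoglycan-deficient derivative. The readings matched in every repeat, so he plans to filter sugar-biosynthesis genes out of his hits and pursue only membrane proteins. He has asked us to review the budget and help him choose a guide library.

Hold the library order, because the filter could discard the real answer. It assumes that the deficient cells lacked heparan sulfate (HS) when tested. Newly purchased stocks can contain HS-positive cells that become the majority within weeks. If nine cells in ten bind like the parent, just a tenth of the true difference remains, and every repeat from that stock inherits the error. The frequency of this problem is not established, but checking takes about a day.

Repeat the binding assay on ice by flow cytometry, staining parallel aliquots with anti-HS antibody. Rest trypsinised cells for an hour first, and include viability and secondary-only controls. Look for a positive subpopulation in the mutant histogram.

If you find one, dilute to 0.5–1 cell per well, verify single colonies and screen about twenty. Compare binding to negative and positive siblings after subtracting their unstained medians.

Weaker binding to the negative clone would put glycosaminoglycan genes among the expected hits and might make the screen unnecessary. Equal binding above background would justify looking beyond HS, although other glycans and lipids would remain candidates alongside proteins.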